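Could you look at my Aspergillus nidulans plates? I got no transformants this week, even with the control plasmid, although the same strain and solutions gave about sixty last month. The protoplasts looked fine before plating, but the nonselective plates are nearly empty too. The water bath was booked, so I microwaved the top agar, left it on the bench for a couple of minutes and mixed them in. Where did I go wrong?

The top agar was almost certainly too hot and killed the protoplasts. A couple of minutes after microwaving it can still be above 70°C, which would explain why the nonselective plates failed too.

Next time, hold it at 45 to 48°C for at least half an hour and check the agar's own temperature. Add the protoplasts, mix gently and pour immediately. If the bath is booked, use an oven or tubes in a heat block.

To confirm, spread a little of the same prep directly onto osmotically stabilised nonselective agar. If only that grows, the overlay is still at fault, so check its sucrose or KCl. If neither grows, remake the osmotic buffers and shorten the digest.

Give this week's plates two more days, but start a fresh culture now.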